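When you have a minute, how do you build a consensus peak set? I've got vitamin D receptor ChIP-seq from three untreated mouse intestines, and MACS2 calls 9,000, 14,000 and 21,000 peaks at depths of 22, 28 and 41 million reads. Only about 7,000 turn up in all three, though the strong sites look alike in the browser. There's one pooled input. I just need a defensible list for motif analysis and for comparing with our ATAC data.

Keep peaks found in at least two of the three mice. Your counts rise with depth and the strong sites agree, so this looks like ordinary variation in detecting weak peaks. One pooled input is fine.

Call each deduplicated replicate against that input with identical MACS2 settings, using q = 0.05, and remove ENCODE blacklist regions. Build the consensus in DiffBind with minOverlap = 2, then count with summits = 100 to get roughly 200 bp windows. Check the fraction of reads in peaks and the replicate correlations to make sure no library is an outlier. If a reviewer wants IDR, run it pairwise on relaxed calls at p = 0.01.

For motifs, give HOMER or MEME-ChIP the strongest 1,000 or so of the 7,000 shared peaks, using 50 bp either side of the summit. The VDR/RXR DR3 element should rank near the top. GC-matched ATAC peaks without VDR make a good background, because a genomic background mostly rewards general intestinal enhancer motifs.

Use the full consensus for the ATAC comparison, reporting the overlap and plotting accessibility around VDR summits. Repeating that with the 7,000 shows whether your conclusion depends on the cutoff.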